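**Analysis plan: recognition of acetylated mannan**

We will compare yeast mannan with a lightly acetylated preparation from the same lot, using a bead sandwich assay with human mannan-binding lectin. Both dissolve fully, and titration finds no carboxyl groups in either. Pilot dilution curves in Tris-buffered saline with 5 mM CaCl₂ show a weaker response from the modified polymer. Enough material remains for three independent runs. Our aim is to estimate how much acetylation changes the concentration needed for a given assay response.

**Choice of buffer.** Standard 5 mM calcium can understate this lectin's binding to carboxylated mannan, even with calcium in great excess. Such derivatives call for a calcium series, because 30 mM and above can recover part of their apparent loss. Here, however, neither polymer contains carboxyl groups, and acetylation adds no charge. That concern does not apply, so we will use the usual single buffer.

**Measurements.**

1. We will use 20 mM Tris, 150 mM NaCl, 0.1% Tween-20 and 5 mM CaCl₂ at pH 7.4 for capture, washing and detection.
2. Both polymers will be diluted twofold from 100 ng/mL to well below 3 ng/mL, since native mannan may saturate the readout around that concentration. They will be run together in duplicate, with fresh dilutions for each run.
3. Every run will include polymer-free blanks and wells containing 10 mM EDTA, which should abolish calcium-dependent binding.

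**Calculations.**

4. We will subtract the mean blank and select a response within the rising, unsaturated portion of both curves.
5. We will interpolate the concentration of each polymer that gives this response. The outcome, R, is the acetylated concentration divided by the native concentration. Values above one mean that more modified material is needed.
6. We will repeat the calculation at a second response level. If the ratios disagree appreciably, we will present both instead of summarizing the curves as a single shift.
7. We will report each run's R and their geometric mean, together with the buffer composition.

**Interpretation.** A reproducible R above one will be read as reduced recognition of the acetylated preparation in this assay. Because the readout reflects both capture and detection, we will not express it as affinity per sugar residue. We will attribute a difference to chain shortening only if size-exclusion chromatography with light scattering supports that explanation.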